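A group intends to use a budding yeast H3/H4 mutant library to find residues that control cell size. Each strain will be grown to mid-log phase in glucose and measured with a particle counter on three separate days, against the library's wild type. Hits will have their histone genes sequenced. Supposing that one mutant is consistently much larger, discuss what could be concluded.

A good answer notes that each genotype is represented by one lineage, verified only at the intended change. Separately kept lineages accumulate other differences, and measuring again cannot disentangle them. A mutant virus and its repaired control, for instance, may both be right at the target gene while mutations elsewhere account for their different growth.

Here the library mutant and wild type form that uncertain pair. Diploid yeast are larger than haploids, so a genome doubling could falsely identify a residue as a size regulator. The result would show only that this library strain is large.

Such strains may become diploid while retaining their markers and normal mating, so DNA content should be measured by flow cytometry against haploid and diploid standards before any cross. A haploid profile would not finish the job, because even strong library phenotypes can vanish or increase on reconstruction, and ploidy need not be the reason. The group should integrate the allele into a fresh haploid, construct the wild type identically, and size several independent isolates of confirmed ploidy. The substitution earns the credit if enlargement recurs and segregates with it.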